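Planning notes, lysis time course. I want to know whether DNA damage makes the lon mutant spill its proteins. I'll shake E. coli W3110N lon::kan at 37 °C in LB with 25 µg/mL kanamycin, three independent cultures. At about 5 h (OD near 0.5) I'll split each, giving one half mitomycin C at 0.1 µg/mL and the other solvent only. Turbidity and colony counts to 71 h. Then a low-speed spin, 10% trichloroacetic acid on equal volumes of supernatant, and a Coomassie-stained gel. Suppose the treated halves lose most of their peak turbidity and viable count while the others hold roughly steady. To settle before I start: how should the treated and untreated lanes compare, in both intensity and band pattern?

Mitomycin C damages DNA and induces the SOS response, including the division inhibitor SulA. Lon normally degrades SulA, so the mutant stays blocked and forms long filaments. Filamentation alone could lower colony counts, but losing most of the turbidity as well points to lysis. The spin removes intact cells and TCA collects the released protein, so equal volumes will compare release per mL of culture. LB itself contributes mostly small peptides that barely show on the gel.

Could kanamycin stress add to the release? The cells are resistant, 25 µg/mL is a routine dose, and both halves come from the same culture. With the solvent halves holding steady in that same dose, it cannot account for the difference.

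The treated lanes should therefore be much darker, with many bands across the whole size range, resembling a whole-cell lysate dominated by abundant soluble proteins. Untreated lanes should be faint, with a few bands from shed surface proteins and slight stationary-phase lysis. I expect that contrast in all three pairs.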